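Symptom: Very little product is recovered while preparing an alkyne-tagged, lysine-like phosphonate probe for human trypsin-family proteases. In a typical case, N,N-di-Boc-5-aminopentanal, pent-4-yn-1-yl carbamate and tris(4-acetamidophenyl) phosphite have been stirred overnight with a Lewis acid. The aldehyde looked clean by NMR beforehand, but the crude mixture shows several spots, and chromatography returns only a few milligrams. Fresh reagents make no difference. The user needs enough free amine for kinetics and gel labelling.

Likely cause: The amine protection is unsuitable. A second Boc is meant to prevent the cyclisation that spoils mono-Boc aminopentanal, but this Birum-Oleksyszyn condensation still gives no more than about 5%. The Lewis acid may be removing one Boc, although that is unproven. Avoid switching to phthalimide, whose removal with hydrazine can cleave the aryl esters.

Remedy: Replace the aldehyde with 5-azidopentanal, which typically condenses in about 60–70% yield, even with an alkynyl carbamate.

1. Prepare the azido alcohol from 5-bromopentan-1-ol and sodium azide in water (80 °C, 18 hours). Because small organic azides can explode, use small batches behind a shield and never distil.
2. Extract into ether and wash thoroughly. No inorganic azide may reach dichloromethane, acid or copper.
3. Treat with Dess-Martin periodinane in dichloromethane for 4 hours, starting at 0 °C and warming to room temperature.
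4. Combine the aldehyde, carbamate and phosphite for 16 hours at room temperature. For this acetamidophenyl ester, use boron trifluoride etherate in acetonitrile. Catalytic copper(II) triflate in dichloromethane suits triphenyl phosphite, with added reductants excluded to avoid cycloaddition, but should not be assumed to transfer.
5. Agitate the isolated product with polymer-supported triphenylphosphine in THF at room temperature for about 72 hours, with water to hydrolyse the iminophosphorane. Remove the resin by filtration.

Verification: The infrared azide band near 2100 cm⁻¹ should disappear. NMR and mass spectrometry should show that the alkyne and both aryl esters remain.

Before scaling up: The expected yield comes from a handful of examples and excludes the other steps. Take a small batch through the reduction, multiply your fractional yields together, and divide the required moles by that number.

Before profiling: Check representative enzymes by progress curves and jump dilution, and run inhibitor-pretreated controls. Some guanidine-bearing phosphonates label proteases on denaturing gels despite inhibiting reversibly, so bands cannot establish irreversibility.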